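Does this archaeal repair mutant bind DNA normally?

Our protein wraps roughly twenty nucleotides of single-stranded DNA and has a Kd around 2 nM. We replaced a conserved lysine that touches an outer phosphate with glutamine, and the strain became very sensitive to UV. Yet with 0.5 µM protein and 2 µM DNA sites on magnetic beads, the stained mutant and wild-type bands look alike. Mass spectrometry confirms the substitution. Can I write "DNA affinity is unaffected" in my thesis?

That sentence could misreport a tenfold affinity loss as no change. Your protein keeps many DNA contacts, and your site concentration is a thousand times Kd, so a strong band is expected despite the UV sensitivity.

Work out the bound share as [S − sqrt(S² − 4PR)] / (2P), where P is total protein, R is total DNA sites and S = P + R + Kd. Moving Kd from 2 to 20 nM only lowers it from 99.9% to 98.7%.

Washing may not separate them either. Absent rebinding, exp(−koff × t) remains after time t, so both bands stay strong if both dissociation rates (koff) are slow.

Normalize to input and write "the mutant retains DNA binding under these conditions." Also ask whether the lysine contacts another repair protein. Bigger losses would be likelier with misfolding, a small or marginal interface, or removal of buried, base-specific or multiple contacts.

This reasoning rests on sparse evidence from RNA binding, and other labs' experience is mixed. Check yours with a gel-shift titration against trace DNA.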